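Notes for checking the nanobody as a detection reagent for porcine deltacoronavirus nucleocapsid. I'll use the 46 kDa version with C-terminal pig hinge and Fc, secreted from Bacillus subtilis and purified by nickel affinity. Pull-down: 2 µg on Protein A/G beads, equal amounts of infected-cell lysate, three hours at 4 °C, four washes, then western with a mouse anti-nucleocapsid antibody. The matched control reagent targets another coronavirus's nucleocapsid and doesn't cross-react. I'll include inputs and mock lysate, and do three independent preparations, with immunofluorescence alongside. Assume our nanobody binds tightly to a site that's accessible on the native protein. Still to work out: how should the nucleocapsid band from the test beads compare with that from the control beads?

Protein A/G holds the pig Fc, leaving the nanobody free to capture nucleocapsid, and a tight interaction should survive four washes. Bacillus will not add the usual Fc glycan, but Protein A/G binding does not require it. The 46 kDa reagent will run fairly near nucleocapsid, though any cross-reaction with the secondary antibody would also appear in the mock lanes and be recognisable.

The test beads should therefore give a strong nucleocapsid band at roughly 40 kDa, while the control beads give little or none, in all three preparations. Infected inputs should match, mock samples should lack nucleocapsid, and immunofluorescence should stain the cytoplasm of infected cells only.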